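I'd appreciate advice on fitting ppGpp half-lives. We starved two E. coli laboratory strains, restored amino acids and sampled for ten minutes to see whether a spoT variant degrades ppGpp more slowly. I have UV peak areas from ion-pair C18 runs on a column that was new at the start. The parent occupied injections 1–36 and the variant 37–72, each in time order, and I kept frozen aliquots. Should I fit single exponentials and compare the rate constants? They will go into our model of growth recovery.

Validate the areas before fitting. Your change of strain falls just where ppGpp can begin splitting, at 30–50 injections, probably through divalent metal accumulation. Progressively losing area to a flat component would steepen the variant's curve and could hide slower degradation. No established factor corrects for this.

1. Compare a fresh ppGpp standard injection with your earliest one. Normal GTP peaks cannot reassure you.
2. If pH 8 is permitted, wash with 50 mM EDTA, pH 8.0. For a 150 × 4.6 mm column, try 20–30 mL, with 20 mL of 5% acetonitrile beforehand and 30 mL promptly afterward. Then do your solvent wash and restore ion-pair equilibration.
3. Test spikes at your lowest expected concentrations, since the tail of the decay may be unmeasurable even after washing. If so, quantify ppGpp by a separate strong anion-exchange run.
4. Rerun the aliquots in randomized order. On C18, repeat the wash about every 20–25 injections and the standard every ten.
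5. Correct for recovery, fit C(t) = baseline + A × exp(−kt) for each culture, and compare the half-lives, ln(2)/k.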